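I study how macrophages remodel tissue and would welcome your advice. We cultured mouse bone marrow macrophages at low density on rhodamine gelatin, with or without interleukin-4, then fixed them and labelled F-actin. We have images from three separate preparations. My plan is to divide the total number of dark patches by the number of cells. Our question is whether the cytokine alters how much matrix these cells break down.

I would split that total by location. Macrophages digest matrix at podosomes, but released protease, including protease on vesicles, may act farther away. A large shift in one source can look modest once it is mixed with the other.

Build a filled mask from F-actin and have a blinded colleague assign each patch to the masked or unmasked region. Then calculate:

- Degrading cells (%) = 100 × cells over patches ÷ all cells.
- Local activity = masked patches ÷ degrading cells.
- Distant activity = unmasked patches ÷ (field area − mask area).

Where patches merge, substitute degraded area within each region. Keep density and timing equal, and include a coverslip with no cells for background.

Interleukin-4 might also change crawling, and abandoned podosome sites would score as distant. Record both groups overnight on the same rhodamine gelatin and compare speeds. If the group with more distant patches also moves faster, trails remain a possible explanation.

Support for this approach comes from limited work in tumour cells, so check that your distant counts exceed background, and test serum-free conditioned medium by zymography before claiming secretion.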